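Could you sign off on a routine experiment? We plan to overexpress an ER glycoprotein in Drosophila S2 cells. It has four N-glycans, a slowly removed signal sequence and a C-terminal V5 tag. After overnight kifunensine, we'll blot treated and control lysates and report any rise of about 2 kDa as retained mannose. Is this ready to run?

Your plan asks a band's position to tell you what was added to a molecule. Additions of similar mass look alike on a gel, and the anticipated one tends to get all the credit. In infected macrophage-like cells, for instance, the cell-death protein gasdermin D can yield two nearly equal fragments, and counting both as the pore-forming one exaggerates activation.

Your four glycans could retain roughly 0.6–2.6 kDa of mannose, while an uncut signal sequence adds about 2–4 kDa. If treatment favours the uncut form, you'll overstate the glycan change.

There is reason to check. After prolonged kifunensine, the overexpressed ER protein EDEM1 still runs slowly with its N-glycans removed, possibly because signal cleavage is delayed. For your fly protein, this is only a suspicion. Denature both lysates and run each with and without PNGase F, placing the digested pair side by side and confirming complete digestion. If the gap closes, attribute it to N-glycans. If it survives, report that mannose alone cannot explain it.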